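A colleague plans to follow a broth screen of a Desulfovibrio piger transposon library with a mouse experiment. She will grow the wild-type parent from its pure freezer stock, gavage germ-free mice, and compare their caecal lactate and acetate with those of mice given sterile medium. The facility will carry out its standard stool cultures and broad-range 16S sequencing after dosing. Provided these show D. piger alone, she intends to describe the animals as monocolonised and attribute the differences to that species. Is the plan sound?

The customary approach is to credit whichever species was put into the mice, and its weakness is that an inoculum can hold more than its label says. That matters when colonies are pooled after conjugation. Germ-free mice given Bilophila wadsworthia libraries made this way can have E. coli in their stool DNA, with persisting donor the most probable source, and a qPCR aimed at the intended species will not register it.

Here, however, the library stays in the broth screen. The mice receive the parent, from a pure stock that has never been mated with anything. The monitoring is also broad enough to reveal other bacteria, so her description will rest on evidence about what the animals carry. The ordinary procedure is appropriate:

1. Grow the parent anaerobically from the stock, using normal aseptic technique and the usual purity streak.

2. Confirm that the mice are germ-free, and allocate them to D. piger or sterile medium, with several cages per group. Keep diet and handling the same, and house the groups so that the controls stay sterile.

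3. Dose the animals and let the facility run its cultures and sequencing on the normal schedule. Keep those reports with the experimental records.

4. Collect caecal contents at a consistent time of day, freeze them promptly, and assay lactate and acetate with both groups represented in each batch.

5. Compare the groups, allowing for shared cages, and describe the source of the stock and the monitoring in the methods.

There is no reason to add donor-specific plates, a donor-marker PCR or a further selection step, since this inoculum has no donor in its history. I would approve the plan as written. With monitoring that shows only D. piger, she should call the mice monocolonised and attribute the metabolite differences to colonisation with it.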